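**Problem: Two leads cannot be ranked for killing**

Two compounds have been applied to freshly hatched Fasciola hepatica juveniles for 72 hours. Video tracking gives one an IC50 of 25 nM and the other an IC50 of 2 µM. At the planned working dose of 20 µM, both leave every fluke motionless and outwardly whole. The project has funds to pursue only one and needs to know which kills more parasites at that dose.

Most people would pick the lower IC50, or film again for longer. Neither settles it. Paralysed juveniles can survive for days at roughly a thousandfold the motility IC50, and the less potent compound may be the better killer.

Test viability in the same flukes immediately after the last video. Rinse three times in 37°C phosphate-buffered saline, then incubate with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C, protected from light. Photograph both channels. Solvent controls must be green, and a killing control, such as susceptible flukes given 40 µM triclabendazole for 72 hours, must be red.

Green without red means viable, and red without green means dead. Tally unclear animals separately. Compare the leads on 100 × viable / examined, showing counts and replicates apart from the movement data.

If the plates are gone, report that both compounds inhibit motility, mark survival "not determined", and repeat the exposure with staining. No correction factor converts stillness into deaths.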